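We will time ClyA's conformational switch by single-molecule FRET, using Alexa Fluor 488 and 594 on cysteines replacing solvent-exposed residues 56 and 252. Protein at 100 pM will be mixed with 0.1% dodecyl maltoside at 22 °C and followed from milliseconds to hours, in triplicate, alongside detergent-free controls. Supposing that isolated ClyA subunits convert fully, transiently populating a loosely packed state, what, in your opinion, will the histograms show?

Each labelled molecule crossing the focus gives a photon burst whose transfer efficiency reports the distance between residues 56 and 252. States lasting longer than the roughly millisecond transit form separate peaks if their distances differ enough, and peak areas track their populations. Dodecyl maltoside at 0.1% is about 2 mM, well above its critical micelle concentration, and triggers the change from soluble monomer to protomer. At 100 pM, micelles vastly outnumber subunits and oligomerization should be negligible, so the experiment follows the switch in isolation.

Could the cysteines and dyes distort that switch? They would need to disrupt packing or appreciably favour one conformation. These are hydrophilic dyes on flexible linkers at exposed positions, outside the β-tongue and N-terminal helix that engage the detergent. Interference with subunit contacts would not matter at this dilution. A modest change in rate is possible, but there is little reason to expect a different sequence of states.

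The detergent-free controls should therefore show one stable monomer peak, apart from the usual donor-only signal near zero. The earliest histograms with detergent should look the same. The monomer peak will then shrink as an intermediate population appears, most likely at lower efficiency because loose packing increases the average dye separation. That peak need not be unusually broad, since rapid internal motions average out within a burst. It will grow, pass through a maximum and fade as the compact protomer accumulates at its own efficiency, above that of the intermediate. The final histograms should contain essentially only protomer.

Fitting the triplicates with three populations of fixed position and changing area should give a falling monomer curve, a rising and falling intermediate curve, and a protomer curve that climbs to completion, from which the switch can be timed.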